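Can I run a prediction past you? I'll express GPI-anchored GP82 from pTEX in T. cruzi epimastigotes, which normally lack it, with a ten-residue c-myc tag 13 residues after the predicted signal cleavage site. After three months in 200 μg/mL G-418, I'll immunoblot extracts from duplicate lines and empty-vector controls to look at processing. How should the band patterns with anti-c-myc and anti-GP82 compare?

Signal peptidase removes the N-terminal leader in the ER, and GPI attachment replaces the C-terminal tail, so your tag lies in the part that is kept. Could cleavage fall later than predicted and remove it? That would require a miss of more than 13 residues, and the enzyme cuts close to the hydrophobic core, so I doubt it.

Both antibodies should therefore show essentially the same pattern in both lines: a main glycosylated band around 82 kDa, perhaps with smaller, less glycosylated forms. The tag adds only about 1 kDa. Intensities may differ between antibodies, and the empty-vector controls should lack these specific bands.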